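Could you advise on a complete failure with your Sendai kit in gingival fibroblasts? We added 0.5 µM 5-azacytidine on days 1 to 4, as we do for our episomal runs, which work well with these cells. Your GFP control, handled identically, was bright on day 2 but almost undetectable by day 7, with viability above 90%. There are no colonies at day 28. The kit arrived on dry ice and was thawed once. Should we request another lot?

I would repeat without the 5-azacytidine before requesting another lot, as it is the likeliest cause. Bright GFP on day 2 shows that the control vector arrived active and entered your cells, so the problem is persistence. GFP should normally still be strong on day 7.

Sendai must keep copying its RNA genome in the cytoplasm. DNMT inhibitors such as 5-azacytidine can induce interferon response genes, which may clear the vector from healthy cells and leave no colonies at all. As a ribonucleoside analogue, it can also interfere with RNA virus replication directly. Episomal plasmids are DNA, so success there does not carry over. The cause is not yet certain, since your treated GFP control cannot separate a drug effect from a vector problem, but a one-week test can.

1. Transduce two wells with the GFP vector, giving one your usual 5-azacytidine course and the other none. If possible, add an untreated well of a permissive line such as BJ. Compare them on days 2, 4 and 7. Loss only in the treated well confirms the drug as the cause. A drug-induced rise in OAS1, MX1 and MX2 by qPCR would support an antiviral mechanism.

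2. Check the incubator with an independent thermometer. Some Sendai vectors are temperature sensitive and are cleared at 38 to 39 °C, so it should be no warmer than 37 °C.

3. If GFP fades in untreated gingival cells but persists in BJ, suspect an antiviral response in that culture. Test for mycoplasma, use an earlier passage and try doubling the MOI.

For the repeat, use low-passage cells at 30 to 60% confluence and the recommended MOIs (typically 5:5:3 for KOS, c-Myc and Klf4). Remove the virus after 24 hours, replate on day 7 and switch to iPSC medium on day 8. Use unthawed aliquots if you can, since refreezing lowers the titre. You are unlikely to need an enhancer, so keep the 5-azacytidine for your episomal runs. Extra treated wells are unlikely to make up for losing the vector, and pretreatment with washout may leave antiviral genes switched on.

If GFP also disappears from untreated control fibroblasts, or persists in a drug-free run that still yields no colonies, send us the lot number, MOIs and images so we can look into a replacement.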